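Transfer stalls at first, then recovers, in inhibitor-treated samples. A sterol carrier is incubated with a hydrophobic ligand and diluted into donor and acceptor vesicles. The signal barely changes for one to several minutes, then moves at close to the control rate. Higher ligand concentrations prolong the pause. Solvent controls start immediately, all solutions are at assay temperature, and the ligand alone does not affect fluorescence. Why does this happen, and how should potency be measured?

The likeliest explanation is reversible inhibition that wears off as ligand moves into the vesicles. The carrier starts with ligand in its pocket and cannot transfer sterol until that leaves. The vesicles then soak up the ligand, possibly delivered as cargo, so little rebinds and activity approaches the control rate. Aster domains preloaded with steroids can give this kind of pause, but membrane uptake is an inference, so test it for your carrier.

Simple dissociation has a concentration-independent time constant, so longer pauses at higher doses suggest increasing initial occupancy or, beyond saturation, rebinding while excess ligand drains into the membranes. Slowly dissolving ligand aggregates could prolong this. A clipped signal can also mimic a pause, so check that the raw readings are below the detector's ceiling.

I would proceed as follows.

1. Change the order of addition, keeping final concentrations the same. Incubate ligand with the vesicles for two minutes, then start with carrier. An almost immediate start supports redistribution into membranes. If the pause persists, extend to 15 to 30 minutes, or until traces stop changing. Inhibition that develops gradually indicates slow binding.
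2. Vary total lipid about fourfold with matched solvent controls. A shorter pause with more lipid supports rebinding and a membrane sink, whereas an unchanged pause is consistent with slow dissociation.
3. Spin the diluted ligand before adding carrier. If that shortens the pause, suspect precipitate and lower the preincubation concentration.
4. Add fresh ligand after recovery. Little effect from the same final dose confirms that it is too weak once membranes are present.

For potency, use the vesicles-first order with eight to ten concentrations, constant DMSO and fixed lipid and protein. Subtract protein-free transfer and fit the early steady rates, checking whether the recovered rates after preloading agree. Lower the carrier concentration if transfer finishes before the rate settles. Leave the bottom of the curve free, since even tight binders may inhibit incompletely in either order. Report an apparent IC50 and maximal inhibition with the addition order, lipid concentration and composition, or a lower limit if solubility intervenes.

Avoid deriving IC50s from the pause or the early slope after preloading, since these exaggerate sustained inhibition. For those traces, skip exponential fits and report the steepest slope and lag separately, measuring the lag from carrier addition to where the steepest tangent crosses the baseline. The lag is not a residence time, because it can reflect ligand redistribution. Confirm affinity by membrane-free probe displacement, especially if inhibition with vesicles is too weak to quantify.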